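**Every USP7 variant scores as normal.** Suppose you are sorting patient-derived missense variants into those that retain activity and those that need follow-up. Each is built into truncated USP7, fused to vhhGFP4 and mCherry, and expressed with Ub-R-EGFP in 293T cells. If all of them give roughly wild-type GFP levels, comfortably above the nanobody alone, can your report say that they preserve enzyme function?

A bright reporter in this system does not require a working enzyme. Tightly tethered, catalytically dead USP7 can stabilize it almost as well as active USP7, so a damaging variant could score as normal. The nanobody-only control can underestimate this background, and it lacks the enzyme's bulk and binding surfaces. Physical shielding is one possible explanation for the protection.

Rebuild the panel with vhhGFP4 R35Q, which restores dependence on catalysis at the price of about half the active fusion's stabilizing activity. Include normal USP7, a matched dead fusion, a no-enzyme fusion and mCherry alone. Read GFP at matched mCherry 24 hours after transfection.

Confirm that normal and dead USP7 separate clearly, and that 10 μM FT671, given for at least 16 hours, suppresses the normal fusion. Then place each variant between the normal and dead references. Withhold the original calls, and choose variants for follow-up from the rebuilt panel.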